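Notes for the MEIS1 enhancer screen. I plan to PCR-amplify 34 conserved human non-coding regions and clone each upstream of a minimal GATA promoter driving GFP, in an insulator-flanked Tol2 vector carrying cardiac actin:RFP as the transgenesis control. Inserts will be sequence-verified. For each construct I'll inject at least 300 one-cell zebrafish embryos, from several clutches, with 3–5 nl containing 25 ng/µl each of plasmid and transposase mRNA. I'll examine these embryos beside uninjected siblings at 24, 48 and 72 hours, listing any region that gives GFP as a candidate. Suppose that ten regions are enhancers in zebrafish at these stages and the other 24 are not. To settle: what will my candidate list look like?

The list will probably contain most or all of the ten real enhancers, plus many of the 24 inactive regions, possibly nearly all of them.

The reason is that I'm scoring the injected embryos themselves. Each receives 75–125 pg of plasmid, roughly ten million copies, which are inherited unevenly. Cells with many unintegrated copies can express GFP from the minimal promoter alone, and some Tol2 insertions will land near zebrafish enhancers. Could the insulators make this negligible? They reduce position effects, but don't abolish them or stop promoter leak. Even if only 1% of embryos showed stray GFP, an inactive construct would have about a 95% chance of giving at least one positive among 300. Uninjected siblings reveal only autofluorescence, and RFP only confirms delivery.

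I'll therefore inject the empty vector at the same dose, and list a region only if GFP recurs in the same tissue in a clearly larger share of RFP-positive embryos than with that control. I'll then confirm candidates in stable lines from several independent founders.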